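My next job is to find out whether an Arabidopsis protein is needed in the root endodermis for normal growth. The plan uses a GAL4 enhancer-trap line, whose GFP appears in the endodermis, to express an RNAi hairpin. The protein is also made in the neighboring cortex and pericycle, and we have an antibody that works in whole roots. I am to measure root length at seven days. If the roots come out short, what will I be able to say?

Before anything else, I need to stain the protein itself in knockdown and driver-only roots and see which layers lose it. The green layer only tells me where GFP accumulates enough to be seen.

My reason comes from the Drosophila ovary, where c587-Gal4 RNAi against piwi or Yb removes the protein from cap cells although the driver's GFP leaves them unmarked. I can't assume that roots do the same, but a similar loss in the cortex would have me crediting the wrong layer.

I'll identify layers by position, using a cell wall stain, and image both genotypes with identical settings. Each layer gets compared with that same layer in controls, since normal levels can differ between layers. The control signal must stand clear of background, or I could overlook a loss. I'll sample young seedlings as well as day seven.

If only the endodermis loses protein, I'll name it. If other layers lose it at either age, I'll assign the short roots to one or more of the depleted layers and try a narrower driver, staining that one too.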